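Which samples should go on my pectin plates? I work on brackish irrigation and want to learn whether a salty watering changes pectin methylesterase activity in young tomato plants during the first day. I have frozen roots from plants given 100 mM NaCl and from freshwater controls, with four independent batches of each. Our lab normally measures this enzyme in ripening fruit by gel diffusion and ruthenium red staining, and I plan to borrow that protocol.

Put every extract on two kinds of plate, one with 100 mM NaCl mixed into the gel and one without. In Arabidopsis, salt appears to activate the enzyme already there. Extraction strips away that ionic setting, so treated and control plants can look identical on a single plate. Tomato may differ, and this pairing lets you find out.

If your fruit protocol extracts with NaCl, substitute 500 mM KCl. Make the gels from 0.1% highly esterified pectin, 1% agarose, 12.5 mM citric acid and 50 mM Na₂HPO₄ at pH 7.0. Load 5 µg protein in matched volumes, with boiled controls on both gels, and stain after a night at 37°C. A bigger halo from the same extract on the salted gel indicates direct stimulation. The buffer already supplies about 100 mM sodium, so try several NaCl doses too.

Then look for the consequence in the roots. Blot hot-water extracts of their alcohol-insoluble residue at equal sugar loading and probe with 2F4, backed by LM18. If salted roots have more de-esterified pectin while both groups' extracts match on plain gels, stimulation of existing enzyme is a reasonable inference.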